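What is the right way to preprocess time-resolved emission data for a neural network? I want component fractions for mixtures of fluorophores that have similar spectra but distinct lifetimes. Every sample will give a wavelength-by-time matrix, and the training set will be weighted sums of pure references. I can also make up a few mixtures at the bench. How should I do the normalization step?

Sum your background-corrected, concentration-normalized references first. Then drop dim channels and divide each remaining decay by its own peak, handling real data identically. Normalizing the whole matrix can look perfect on sums yet lose a minor component in real mixtures, probably because the intensity pattern across wavelengths misleads the network.

The correction is established only for elastin-rich aqueous mixtures with flavins on one spectrometer. Compare both scalings, with and without dim channels, on three to five known bench mixtures, including a minor component and a different dominant one. Use the correction if it passes, unless whole-matrix scaling proves accurate across your range.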